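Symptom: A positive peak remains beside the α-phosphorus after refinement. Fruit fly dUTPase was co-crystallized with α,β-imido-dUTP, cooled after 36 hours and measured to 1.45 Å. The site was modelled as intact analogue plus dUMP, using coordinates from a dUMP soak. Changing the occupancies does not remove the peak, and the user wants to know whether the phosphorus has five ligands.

Likely cause: Such peaks arise when hydrolysis inside the crystal inverts the phosphate and its new oxygen stays on the attack axis. This pose can outlast ordered magnesium and leaving group, whereas soaked dUMP can relax away from it.

Remedy: Let matching co-crystals grow old without replenishing the analogue. Once omit maps show only the monophosphate, build it afresh and substitute it for the soaked coordinates in your mixture. If the peak disappears, it needs no fifth ligand. Support comes from a single dUTPase, so confirm the pose in several aged crystals.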